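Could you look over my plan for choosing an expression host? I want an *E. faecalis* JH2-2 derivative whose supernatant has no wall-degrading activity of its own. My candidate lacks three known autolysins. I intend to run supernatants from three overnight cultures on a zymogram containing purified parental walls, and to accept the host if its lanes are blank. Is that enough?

No. That host still secretes AtlE, which your gel would miss. AtlE does produce a band on autoclaved cells of a poorly cross-linked JH2-2 mutant, although the credit may belong to whole-cell preparation and long renaturation instead of the weaker wall. I would screen your host this way.

1. Grow JH2-2 and its Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative to an OD600 near 0.3, then harvest and autoclave them.
2. Treat half of each batch with 1 M HCl to remove wall polymers, and wash. Keep the rest unstripped. Acid treatment helps certain hydrolases in suspension but eliminates digestion by AtlE. Those effects are not established in gels.
3. Cast four gels with equal amounts of substrate. Load 20 µL of supernatant on each, beside a known hydrolase and sterile medium.
4. Renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton.
5. Identify any band by deletion and complementation.

Even four blank gels cannot certify a host as hydrolase-free. Treat yours as an AtlE producer, and include an empty-vector control in every later assay.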